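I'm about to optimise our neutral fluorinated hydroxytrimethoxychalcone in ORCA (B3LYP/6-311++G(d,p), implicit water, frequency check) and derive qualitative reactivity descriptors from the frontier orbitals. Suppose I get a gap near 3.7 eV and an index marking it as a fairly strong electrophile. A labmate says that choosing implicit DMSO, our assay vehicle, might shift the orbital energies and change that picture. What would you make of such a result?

An implicit solvent model puts the molecule in a cavity within a polarisable continuum, and the electrostatic response scales roughly as (ε − 1)/ε. That levels off quickly once the solvent is polar. Water, with ε near 78, gives about 0.987, and DMSO, near 47, gives about 0.979. So the switch changes the reaction field by only about one percent.

What would that do to a neutral chalcone? The whole shift in its frontier orbitals from gas phase to water is probably a few tenths of an electronvolt at most. Even allowing for small differences in cavity and geometry, I'd expect water and DMSO to agree within a few hundredths. The HOMO and LUMO also tend to move together, leaving the gap steadier still. To change a qualitative ranking, you'd need a much larger shift or a value sitting right on a category boundary. Real water and DMSO do hydrogen-bond differently, but swapping continua barely captures that, and if DMSO is just the vehicle, your assay is mostly water anyway.

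I'd keep water and, provided there are no imaginary frequencies, take the result at face value. A B3LYP gap near 3.7 eV is reasonable for a conjugated, donor-substituted chalcone, and fairly strong electrophilicity fits its enone, with the β-carbon as the likely site of Michael addition. Report the descriptors with their level of theory and compare them with compounds calculated the same way. Implicit DMSO would give you the same picture.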